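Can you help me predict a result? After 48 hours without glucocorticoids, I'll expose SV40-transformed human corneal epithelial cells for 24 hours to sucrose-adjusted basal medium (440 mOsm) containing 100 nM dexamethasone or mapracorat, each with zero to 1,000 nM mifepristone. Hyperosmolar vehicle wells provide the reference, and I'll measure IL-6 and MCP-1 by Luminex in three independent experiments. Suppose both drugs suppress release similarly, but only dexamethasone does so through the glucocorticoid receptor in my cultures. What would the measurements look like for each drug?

Mifepristone can be a weak glucocorticoid receptor agonist and also blocks progesterone receptors, so it might shift cytokine release itself. Its partial agonism could leave reversal somewhat incomplete, but is unlikely to match dexamethasone's suppression. Any receptor-independent effect should appear in both drug series, so it would not readily produce a selective reversal.

Without mifepristone, both drugs should lower IL-6 and MCP-1 similarly relative to hyperosmolar vehicle. With dexamethasone, both cytokines should climb as mifepristone increases, with substantial recovery around 100 nM and levels approaching vehicle at 1,000 nM, a tenfold excess of a high-affinity antagonist. With mapracorat, under your assumption, both should stay suppressed, giving roughly flat curves across the whole range.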